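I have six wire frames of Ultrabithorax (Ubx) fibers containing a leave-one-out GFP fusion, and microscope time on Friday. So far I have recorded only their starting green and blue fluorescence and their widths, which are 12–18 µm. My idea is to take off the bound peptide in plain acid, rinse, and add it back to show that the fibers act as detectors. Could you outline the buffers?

A stripped fiber can be dark either because its binding sites are ready or because they are blocked, and the images look alike. Plain acid and dilute rinses risk the second outcome, since acidic residues surrounding GFP's empty pocket seem to attach to positively charged Ubx during neutralization. Screen those charges from the outset.

Leave two frames untreated. Strip the other four in 100 mM glycine-HCl, pH 2.0, with 1.25 M NaCl. Refold them through three washes of 100 mM sodium phosphate, pH 8.0, also with 1.25 M NaCl. Aim to stay within 1.0–1.25 M, because 0.5 M fails to restore binding and 1.5 M gives excessive background.

On Thursday evening, transfer all four to 100 mM sodium phosphate and 0.5 M NaCl, pH 8.0, at 25°C, adding 120 µM peptide to two. On Friday, correct green intensity for width and blue fluorescence, and scale it to the untreated frames.

Success means that the frames given peptide clearly outshine their partners. The salt window is thinly supported, so repeat with another batch.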